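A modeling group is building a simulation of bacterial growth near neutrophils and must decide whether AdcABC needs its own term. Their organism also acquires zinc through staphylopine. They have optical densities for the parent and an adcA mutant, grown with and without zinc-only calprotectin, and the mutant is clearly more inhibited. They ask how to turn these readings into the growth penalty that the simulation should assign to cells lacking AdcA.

Measure the penalty again with wild-type calprotectin before putting it in the model. The reason follows from what each reading contains.

Write blank-corrected density as OD = B × R, where B is the strain's untreated density and R is the fraction retained with protein. Dividing by the untreated reading removes B. The penalty is then D = 1 − R(mutant)/R(parent).

The parent's R reflects both uptake routes, whereas the mutant's rests mainly on staphylopine. D therefore measures how far staphylopine fails to cover for AdcA in that particular environment.

Native protein binds manganese and ferrous iron as well as zinc. The variant leaves the first two free, apparently hampering zinc uptake through staphylopine. This lowers the mutant's R more than the parent's, so it does not cancel. D can be substantial with the variant and undetectable with native protein, and rescaling for zinc capacity cannot repair that.

Fit D across wild-type doses at fixed background metals. The interference is inferred from limited evidence, so only running both proteins will show the discrepancy in this organism.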